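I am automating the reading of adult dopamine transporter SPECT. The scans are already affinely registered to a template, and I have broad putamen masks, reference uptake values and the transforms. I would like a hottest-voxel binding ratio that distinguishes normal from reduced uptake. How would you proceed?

The customary choice is to average the same number of voxels in everyone, but that flatters small-headed patients. Striata scale with only about the 0.4 power of cranial volume, so theirs emerge from registration disproportionately large, and only the peak gets sampled.

Instead, obtain DET, the absolute native-to-template determinant in physical units, from each transform. Select round((10,000 mm³ / voxel volume) × DET^0.6) hottest voxels per putamen, divide their mean by reference uptake, and subtract one. Judge the lower side against normal limits rebuilt with this rule.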